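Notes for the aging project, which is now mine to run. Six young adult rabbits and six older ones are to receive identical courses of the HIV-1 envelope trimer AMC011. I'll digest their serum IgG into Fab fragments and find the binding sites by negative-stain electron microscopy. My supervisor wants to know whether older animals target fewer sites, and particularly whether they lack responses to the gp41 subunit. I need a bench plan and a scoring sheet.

Both questions turn on sites being empty. With AMC011-immunized rabbits, an empty gp41 on the vaccine trimer is unreliable, because the related trimer AMC009 reveals responses that AMC011 misses. It adds responses in a sizable minority of animals. With six per group, that is enough to create an apparent age effect or to hide a real one.

Could I just use AMC009? No, it misses responses on the gp120 subunit and some on gp41. I need both, and I need them for the young rabbits too, or I'd be searching one group harder than the other.

First comes the budget. Twelve rabbits on two trimers makes twenty-four complexes, twice the usual imaging. That takes 2 mg of Fab per rabbit and 180 µg of each trimer, plus a margin for losses.

Second, I'll set up two tubes per rabbit, each with 1 mg of its Fab. One gets 15 µg of AMC011 and the other gets 15 µg of AMC009. Animals stay separate throughout.

Third, after overnight incubation, I'll isolate the complexes by size-exclusion chromatography, stain them, and image and process each sample independently.

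Fourth, the scoring sheet gets three columns for every site: seen on AMC011, seen on AMC009, and seen on either. A site found on both counts once. I can't be sure the pair catches everything, so each total will read "at least this many sites."

Fifth, I'll compare young and old in all three columns. If older rabbits look blank at gp41 on AMC011 but show Fabs there on AMC009, they made the response. If they are blank on both, I'll write "not detected with these probes."

I'll request both trimers today and size the bleeds for the doubled Fab requirement.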